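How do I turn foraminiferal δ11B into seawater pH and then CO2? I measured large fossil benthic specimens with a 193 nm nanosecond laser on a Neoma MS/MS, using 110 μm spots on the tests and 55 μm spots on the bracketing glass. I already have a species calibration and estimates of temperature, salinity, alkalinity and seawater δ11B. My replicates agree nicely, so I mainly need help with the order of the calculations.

Converting these numbers would probably overestimate pH and underestimate CO2. On your setup, using a wider beam on carbonate than on glass inflates δ11B, contrary to the decrease familiar from older instruments. Replicates all share that bias.

Remeasure with equal diameters, within 10 μm, and identical fluence, repetition rate and mode, regardless of how much mass each material loses. The rise is too little characterised for a general correction, so check the new run against a known carbonate. Then convert to borate δ11B with your calibration, calculate pH, and combine that with alkalinity for CO2.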